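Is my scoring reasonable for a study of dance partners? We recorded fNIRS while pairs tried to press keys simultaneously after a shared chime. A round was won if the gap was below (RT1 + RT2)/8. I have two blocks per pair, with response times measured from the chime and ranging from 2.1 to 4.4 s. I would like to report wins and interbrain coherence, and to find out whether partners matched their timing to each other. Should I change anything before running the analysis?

You can keep your scoring. The known trouble with this rule arises when both players react as soon as they can. Reactions of around 0.3 s are so alike that people win without coordinating. In that situation, one narrows the margin smoothly for responses under 1.6 s and warns players that speed makes the task harder, without giving them the formula or breakpoint.

Your fastest response took 2.1 s, so nobody was racing the chime. The adjustment leaves times of 1.6 s or more untouched and would not alter a single outcome in your data. Go ahead with the ordinary analysis.

First, score each round with |RT1 − RT2| < (RT1 + RT2)/8, just as the dancers experienced it. Report the blocks separately, since performance often changes over a session.

Second, show the response time distributions and the raw gaps. At 3 s your margin is 750 ms, so readers need the gaps to judge how closely people really matched.

Third, pair each dancer with someone they never played with and score those rounds by the same rule. If real partners have more wins and smaller gaps, that supports timing specific to the partnership. If they do not, a common habit of waiting could explain the scores.

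Fourth, choose the coherence band from the spectrum averaged over all conditions, because the task frequency depends on your trial length. Compute coherence for both real and artificial pairs, and subtract the latter to reduce the effects of hearing the same chime and making the same movement.

Finally, state the response range in your report. Results with these games are mixed across labs, and evidence for the speed penalty is sparse, so check the distribution again in any new sample. For this one, you have no reason to add a penalty or repeat the recordings.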